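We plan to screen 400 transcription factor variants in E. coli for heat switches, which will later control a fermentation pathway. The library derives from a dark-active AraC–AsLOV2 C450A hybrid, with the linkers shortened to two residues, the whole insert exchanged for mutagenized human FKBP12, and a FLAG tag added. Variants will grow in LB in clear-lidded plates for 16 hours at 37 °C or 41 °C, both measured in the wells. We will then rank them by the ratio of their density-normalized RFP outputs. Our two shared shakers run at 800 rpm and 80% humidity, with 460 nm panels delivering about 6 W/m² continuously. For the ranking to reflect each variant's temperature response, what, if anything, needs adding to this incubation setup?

The blue panels catch the eye because AsLOV2 absorbs at 460 nm, so we should first ask whether an apparent heat switch could be responding to light. The C450A substitution would not settle that alone, since LOV domains lacking the cysteine can still undergo flavin photoreduction. But we exchanged the whole insert for FKBP12, so the flavin-binding domain is gone. FKBP12, AraC, the short linkers and FLAG carry no blue-absorbing chromophore, and mutagenesis is very unlikely to create one.

Could light act through the culture instead? It can excite riboflavin in LB and might cause some oxidative stress or bleach a little RFP. However, both temperatures receive the same illumination, and every variant shares the medium, host and reporter. To reorder the ranking, those effects would have to differ by both variant and temperature, and we have no specific reason to expect that at a meaningful size.

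Heat itself could change RFP maturation, growth or plasmid copy number, making an inert variant appear responsive or pulling a real switch's ratio toward one. Those effects should be largely shared across the library, and we already normalize for density. A ratio of one may therefore not mean no response, but a common multiplier leaves the order intact. If a variant instead changes output because its FKBP12 domain unfolds at 41 °C, that is a response we want to find.

That leaves the physical conditions. Wells falling short of their set temperature could conceal switches, but our temperatures are measured in the wells. Lids and 80% humidity limit evaporation over 16 hours, and matching the shaking at 800 rpm gives comparable aeration.

Nothing needs adding to the incubation setup, including light shielding. We should run it as planned, and I am fairly confident that the ranking will reflect the variants' temperature responses, particularly for the strong switches we would take forward.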